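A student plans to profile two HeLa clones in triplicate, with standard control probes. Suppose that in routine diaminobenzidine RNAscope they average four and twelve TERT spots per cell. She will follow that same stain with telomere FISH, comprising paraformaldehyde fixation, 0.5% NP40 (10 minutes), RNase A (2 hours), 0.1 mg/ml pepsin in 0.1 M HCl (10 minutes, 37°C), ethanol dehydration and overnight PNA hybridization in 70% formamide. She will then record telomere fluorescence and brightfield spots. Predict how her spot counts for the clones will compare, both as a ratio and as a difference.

Each RNAscope spot forms where peroxidase, anchored to a transcript through the probes and amplifiers, oxidizes diaminobenzidine (DAB). The product is a brown, insoluble polymer deposited on the surrounding fixed material. Once it has formed, the spot no longer depends on the RNA, the probes or the enzyme.

The FISH procedure sounds harsh enough to erase some spots. If it did, losing the same fraction in both clones would preserve their ratio but shrink their difference, so shared treatment alone would not protect both measures. For that to happen, however, one of the steps would have to dissolve the polymer or remove the material holding it.

Paraformaldehyde further fixes that material. NP40 extracts lipids and does not dissolve DAB. RNase A digests the transcripts, but their positions have already been recorded. Pepsin cuts peptide bonds, which the polymer lacks, and ten minutes at this concentration in dilute acid is a limited digestion that opens fixed cells while preserving their structure. DAB routinely withstands ethanol dehydration, and formamide disrupts base pairing, which plays no part in holding the deposit in place. None of these steps should remove an appreciable number of spots. The fluorescent PNA probe also adds no brown signal, so telomeres will not be counted as transcripts in brightfield.

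Her counts should therefore match the routine stain within replicate variation, at about four and twelve spots per cell. That is a threefold ratio and a difference of about eight spots per cell.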